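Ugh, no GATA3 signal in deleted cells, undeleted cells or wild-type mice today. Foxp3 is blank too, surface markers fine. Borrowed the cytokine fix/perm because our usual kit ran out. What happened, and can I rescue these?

It's almost certainly the borrowed buffer. Cytokine fix/perm gives poor access to nuclear proteins, which explains losing both GATA3 and Foxp3, even in wild types.

- If you have unfixed cells, restain with a Foxp3/transcription factor kit. Fix for 30 to 60 minutes, then stain in its perm buffer for an hour. Spare cells usually keep overnight in medium at 4°C while you borrow one.
- If everything is fixed, refix a wild-type aliquot with that kit and stain overnight at 4°C. Recovery is unreliable, so only process the rest if a clear Foxp3 population appears among CD4 cells.
- If that fails, keep the surface data and repeat with fresh cells. Genomic PCR on sorted cells can check deletion meanwhile.

Today's blank GATA3 says nothing about deletion efficiency.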